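A target that is screened from a treatment behaves much like one that is indifferent to it. In the living mouse kidney, calcium indicator placed beneath the outer capsule lights up proximal tubules but leaves collecting ducts dark, probably for lack of access. Their flat traces suggest inactivity, although dye introduced through a fine pipette can reveal signals.

Fish vaccine researchers face a similar difficulty. Unprotected juvenile kingfish often withstand brief immersion in a bacterium to which they are highly susceptible, probably because skin and mucus exclude it. A small nick exposes that susceptibility. In each case, the route governs the response.

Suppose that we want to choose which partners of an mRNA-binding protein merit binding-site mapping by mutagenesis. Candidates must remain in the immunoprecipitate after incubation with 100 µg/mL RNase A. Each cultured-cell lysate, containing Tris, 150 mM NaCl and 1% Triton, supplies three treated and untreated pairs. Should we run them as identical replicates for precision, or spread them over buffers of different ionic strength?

Selection here rests on surviving an externally applied agent, which rewards concealment as readily as true insensitivity. RNase stands in for the dye or bacterium, and the proteins packed around the RNA for the intervening tissue or skin. Identical replicates could agree closely and still send us hunting for a protein interface that does not exist.

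The second design is better. Some messenger ribonucleoproteins resist this dose at 150 mM NaCl, probably because their RNA stays buried until salt loosens them. To pairs of 900 µL aliquots, add 3, 63 or 93 µL of 5 M NaCl, giving 150, 450 and 600 mM in a final 1 mL. Digest only one of each pair, since salt, unlike a pipette, may itself break protein contacts. Map those partners that still resist RNase in high salt, and retest at an intermediate concentration any that salt alone removes.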